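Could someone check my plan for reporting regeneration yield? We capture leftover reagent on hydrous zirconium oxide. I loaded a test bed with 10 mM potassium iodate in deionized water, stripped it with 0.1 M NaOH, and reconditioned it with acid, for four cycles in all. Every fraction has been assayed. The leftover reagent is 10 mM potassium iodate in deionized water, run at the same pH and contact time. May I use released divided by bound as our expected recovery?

Yes, you may. A test with strong, pure iodate misleads when its result is carried over to a more dilute feed containing sulfate. Such a feed leaves much less alkali-resistant iodate, perhaps because sulfate competes for the sites responsible. Your leftover reagent has the same composition as your test solution and meets the bed under the same conditions, so your measurement already describes service.

For each cycle, multiply each loading fraction's volume by the difference between feed and effluent concentration, and total the products. Divide the iodate in that cycle's alkaline eluate by this total. Make sure that loading had leveled off at the feed concentration and that the last strip fractions were practically empty.

Report the first cycle on its own and use the later ones for routine operation. With this feed, it would be unsurprising for fresh oxide to keep roughly a tenth to a fifth of its load. You can confirm a shortfall by analyzing the solid for iodine, and it belongs in your forecast.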